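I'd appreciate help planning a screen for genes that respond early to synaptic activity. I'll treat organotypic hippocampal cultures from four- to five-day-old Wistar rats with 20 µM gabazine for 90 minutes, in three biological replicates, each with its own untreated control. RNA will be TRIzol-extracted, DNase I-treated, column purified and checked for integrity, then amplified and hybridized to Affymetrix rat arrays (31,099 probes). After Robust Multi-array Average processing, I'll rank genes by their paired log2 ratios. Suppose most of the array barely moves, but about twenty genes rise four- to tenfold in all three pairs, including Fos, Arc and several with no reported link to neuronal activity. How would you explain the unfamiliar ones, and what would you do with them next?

Gabazine removes GABA-A inhibition and drives network bursting, and 90 minutes suits early transcription, so Fos and Arc would show that the stimulus worked.

Could amplification, hybridization or processing have created the other hits? Amplification bias and probe affinity are largely sequence-specific and cancel when you compare the same probes between samples. Robust Multi-array Average tends to compress fold changes. An artefact would have to produce at least a fourfold rise, selectively, in all three treated samples while sparing most of the array, which is very unlikely. Cross-hybridization could misname an individual hit, but checking probe alignments addresses that.

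Your slices also contain glia, which respond to neuronal firing, so some transcripts could come from them. That would change where the response occurs without making it false.

I would read the unfamiliar genes as real, previously unrecognized activity-responsive transcripts. Check their annotation, then confirm them by RT-qPCR on unamplified RNA from fresh cultures, over roughly 15 minutes to four hours. Add tetrodotoxin to test dependence on firing, use cycloheximide with its own control to identify immediate early genes, and locate the responding cells by in situ hybridization. Then take the strongest neuronal candidates into knockdown and plasticity experiments.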